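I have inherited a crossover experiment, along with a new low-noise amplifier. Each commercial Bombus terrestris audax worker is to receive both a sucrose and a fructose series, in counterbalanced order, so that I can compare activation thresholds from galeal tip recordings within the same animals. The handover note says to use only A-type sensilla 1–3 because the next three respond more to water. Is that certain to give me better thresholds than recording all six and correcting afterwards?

No, it is a workable default that has not been compared with correcting pooled data. The problem itself is established, though: sensilla 4–6 fire more to water than 1–3 in these workers, and neither my amplifier nor my crossover changes that. Going by practical experience, I should not expect sorting to separate those spikes from the main sugar neuron's.

Correcting afterwards would commit me to a constant background, yet lactose, xylose and mannose silence it above about 10 mM. For my sugars, I see two possibilities. A water neuron may quieten as osmolarity climbs, making subtraction misleading. Or the sugar neuron itself may fire to water, in which case subtraction might work and I could be discarding more excitable cells. In both cases, sensilla 1–3 leave less water firing in my counts.

I will accept losing half the positions and record 1–3 in every bee, with demineralised water in both series. With bee as a random effect, I will take each sugar's threshold as the lowest concentration significantly above water (post hoc p<0.05).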